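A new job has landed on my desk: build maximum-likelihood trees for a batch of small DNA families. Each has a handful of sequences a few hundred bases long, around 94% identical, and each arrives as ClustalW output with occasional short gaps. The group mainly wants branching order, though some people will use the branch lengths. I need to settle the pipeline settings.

I shouldn't let the similarity reassure me. ClustalW can still collapse unrelated residues into one column, which an indel model reads as shared ancestry. That can cancel everything the model gains on topology, and a little more. I'll therefore code gaps as missing for branching order, and keep the indel model for relative branch lengths, where its benefit can persist. The topological margin is small and poorly established, so I'll simulate matching families, strip and realign them with our settings, and score both options on those realignments for each purpose.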